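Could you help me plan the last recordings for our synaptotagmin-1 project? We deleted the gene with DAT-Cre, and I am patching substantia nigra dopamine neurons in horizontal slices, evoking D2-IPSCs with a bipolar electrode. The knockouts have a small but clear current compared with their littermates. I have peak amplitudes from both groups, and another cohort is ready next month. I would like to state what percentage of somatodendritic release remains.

Use the new cohort to compare the genotypes with norepinephrine axons suppressed. Your electrode excites these axons, their transmitter activates D2 receptors, and your deletion spares them. Their input is minor in controls but can be about half of a knockout's current, so dividing your present amplitudes would overstate survival. Evidence for that share is limited, and it may vary with region and electrode, so measure it yourself. Sulpiride subtraction cannot separate two sources that use the same receptor.

Treat both genotypes identically, with one cell per slice.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors, and wait at least five minutes after break-in.
2. Deliver a fixed train every minute throughout, such as five pulses at 40 Hz and 250 µA. Average three stable peaks to get B.
3. Apply 1 µM UK14,304 for about eight minutes to inhibit the axons through their α2 autoreceptors. Average three steady peaks to get U.
4. Switch to the α2 antagonist idazoxan at 1 µM for about eight minutes and average three more. Recovery toward B distinguishes drug action from rundown.
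5. Average within mice, then across mice. The percentage remaining is 100 × mean U(knockout) / mean U(control). Bootstrap mice for a confidence interval, and show the ratio of B values alongside.
6. Calculate B − U and (B − U)/B for each cell. Expect similar absolute losses but a larger fractional loss in knockouts. Equal fractions suggest rundown or drug action on dopamine neurons.
7. Separately, check postsynaptic responsiveness with 1 and 10 µM dopamine, dividing currents by capacitance. Confirm that tetrodotoxin and sulpiride each abolish the residual IPSC.

Call the result UK14,304-resistant D2 transmission, since current need not track release linearly. The source attribution is pharmacological, suppression may be incomplete, and lingering synaptotagmin-1 could support what remains.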